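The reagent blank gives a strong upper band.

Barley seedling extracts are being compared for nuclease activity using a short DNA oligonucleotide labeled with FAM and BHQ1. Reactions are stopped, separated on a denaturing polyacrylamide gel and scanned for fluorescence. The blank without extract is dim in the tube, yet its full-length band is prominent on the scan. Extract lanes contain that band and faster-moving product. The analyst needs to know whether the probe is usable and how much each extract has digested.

The likely cause is loss of BHQ1 quenching during electrophoresis. An intact probe can reach more than half the brightness of its product in the gel while remaining well quenched in solution. Chemical alteration of the quencher is suspected rather than proven, and the extent must be checked for each probe.

To test the reagent, compare intact and fully digested probe in buffer. Keep it if digestion gives a strong fluorescence increase and the blank migrates at full length.

To quantify the extracts, run those two preparations in equimolar amounts beside the samples and scan before staining. After background subtraction, calculate f as the digested standard's signal divided by the intact standard's. The fraction digested is P/(P + f × S), where P is the product signal and S is the full-length signal. Do not take f from the buffer test or a FRET distance estimate, as either can make active extracts appear much weaker than they are.

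To verify the correction, confirm that equally loaded lanes give similar values of P + f × S.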